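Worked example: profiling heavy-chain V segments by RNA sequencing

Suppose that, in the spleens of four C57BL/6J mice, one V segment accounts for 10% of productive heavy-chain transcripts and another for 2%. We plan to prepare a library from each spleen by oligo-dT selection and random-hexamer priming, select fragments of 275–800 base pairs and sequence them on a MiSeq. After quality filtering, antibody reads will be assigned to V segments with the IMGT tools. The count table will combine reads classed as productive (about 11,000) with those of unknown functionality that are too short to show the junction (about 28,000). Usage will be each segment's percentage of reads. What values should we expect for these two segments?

About 72% of the 39,000 reads lack a visible junction, so we cannot confirm that they come from productive transcripts. Including them would matter if many came from nonproductive transcripts with very different V usage, or were assigned to the wrong segment.

A read usually misses the junction because of where the fragment begins and ends, so these reads sample essentially the same RNA as the others. That RNA is overwhelmingly productive. Most out-of-frame transcripts are removed by nonsense-mediated decay, while plasma cells express their productive allele abundantly. Even if, for illustration, 5% of the unknown reads were nonproductive and none belonged to our two segments, the values would fall only to about 9.6% and 1.9%. Close relatives can occasionally be confused, but a V read of a hundred or more bases usually identifies its segment, and the C57BL/6J germline is well catalogued.

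Random priming also avoids the unequal amplification caused by V-specific primers, and the segments are similar in length, so read share should follow transcript share.

**We should expect about 10% and 2%**, or roughly 3,900 and 780 reads. Counting error alone gives approximate 95% margins of 0.3 and 0.14 percentage points on the pooled values, with individual mice varying more. Combining the two read classes is reasonable and preserves the fivefold difference.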